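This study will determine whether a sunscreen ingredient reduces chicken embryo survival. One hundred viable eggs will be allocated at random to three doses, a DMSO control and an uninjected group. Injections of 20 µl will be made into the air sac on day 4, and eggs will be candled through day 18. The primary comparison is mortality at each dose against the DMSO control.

Logistic regression will estimate dose effects, provided handling is comparable. Every egg will therefore be sealed and placed horizontally immediately after injection, before the next is handled, and incubated in that position. Batch sealing is prohibited because minutes spent upright reportedly add deaths, possibly through solvent reaching the floating embryo, and unequal waits could mimic toxicity.

Seconds upright will be logged after placement and summarised by group. As this precaution lacks controlled evidence, we will repeat the analysis without delayed eggs and compare the two control groups.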